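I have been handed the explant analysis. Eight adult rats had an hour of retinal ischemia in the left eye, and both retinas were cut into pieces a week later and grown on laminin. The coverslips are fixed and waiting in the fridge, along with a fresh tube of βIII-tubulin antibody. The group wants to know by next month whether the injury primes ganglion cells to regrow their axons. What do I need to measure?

Ordinarily I would threshold the tubulin and total the area outside each piece, but that treats everything labeled as axon. Ischemia sends more Müller cells and astrocytes onto the laminin, and some express βIII-tubulin. The left eyes could come out ahead without growing one extra axon.

So I need GFAP and a nuclear stain alongside tubulin. I will image all the way around equally sized pieces, have the files coded, and count thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the edge. The GFAP check matters even that far out, since a long glial process with no visible nucleus can pass for an axon.

Could I just subtract the GFAP channel? No, that would erase axons traveling along glia. Those overlaps need confocal sections.

The glia get their own numbers: outside GFAP area divided by explant area, and a tally of double-positive cells. I will average five to eight attached pieces per retina and compare each rat's two eyes. Any gain in crossings would support regrowth in culture only.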